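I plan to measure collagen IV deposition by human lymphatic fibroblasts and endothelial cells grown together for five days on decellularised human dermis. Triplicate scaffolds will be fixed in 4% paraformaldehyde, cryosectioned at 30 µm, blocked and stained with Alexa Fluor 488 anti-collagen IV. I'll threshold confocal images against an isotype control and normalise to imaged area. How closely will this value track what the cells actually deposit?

The antibody will report any accessible human collagen IV, so what matters is how much the scaffold holds before you seed it. Dermis is mostly collagens I and III, but it also contains collagen IV in the basement membranes beneath the epidermis and around vessels, nerves and appendages. This cross-linked network usually survives decellularisation well. Because both scaffold and cells are human, the antibody cannot distinguish old protein from new.

The isotype control does not correct for this. It sets a threshold for nonspecific binding and autofluorescence, whereas staining of donor collagen IV is specific and will pass that threshold. The background would need to be small relative to five days of deposition to be harmless, yet mature basement membranes are likely to give a comparable or larger signal. Their abundance also varies with dermal depth and between pieces, which normalising to imaged area will not remove.

Location offers only limited help. Endothelial cells can settle on the old epidermal basement membrane or enter former vessel channels, so even a collagen IV sleeve around cells may be inherited. Staining inside cells could add some undeposited protein, although I would expect this to be the smaller error.

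As planned, the value will probably track deposition poorly and overestimate it, with much of the signal and its variation coming from the scaffold. Stain unseeded pieces from the same donor and depth, incubated for five days and imaged in the same orientation with identical settings. If their signal is low and consistent, you can report the increase over that baseline. If it is strong or patchy, as I expect, subtraction will be unreliable and you will need to mark new protein directly. Stable-isotope amino acid labelling followed by mass spectrometry of collagen IV peptides in the matrix fraction would do that, with confocal imaging retained to show distribution.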